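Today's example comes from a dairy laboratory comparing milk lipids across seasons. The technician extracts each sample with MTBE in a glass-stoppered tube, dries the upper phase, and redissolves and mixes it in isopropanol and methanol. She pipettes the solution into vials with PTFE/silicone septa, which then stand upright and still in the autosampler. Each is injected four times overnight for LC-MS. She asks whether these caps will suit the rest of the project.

Silicone becomes a major source of background when solvent can wash over it. That happens in automated extractions where a needle repeatedly breaks a septum's PTFE face and the vial is then vortexed with MTBE. In that setting, you would use plain PTFE discs, along with a conical side-port needle to avoid coring them.

Now follow the liquid in our dairy example. The MTBE step takes place under a glass stopper, and all mixing is finished before the extract enters its vial. There are four punctures, certainly, but the vial stands still and the solution stays at the bottom. Nothing washes the damaged septum.

So she should keep her PTFE/silicone caps and her normal injection needle. Resealing is useful here, because it limits evaporation between the first injection and the last. A plain disc would give up that protection for little benefit. She should leave headspace, cool the tray, include her usual extraction blanks and pooled quality controls, and run the milk samples as planned.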